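Can something plentiful look scarce? Single-cell sequencing of gene-edited cells can undercount long deletions even though both primer sites survive, possibly because the shortened products are recovered poorly. Editing then appears less frequent than it does in bulk sequencing.

Likewise, an evenly mixed pool of synthetic DNA can emerge from cloning in bacteria with many designs rare or missing, for unknown reasons. Picking more colonies helps little. In both cases, further sampling only revisits a mixture already distorted.

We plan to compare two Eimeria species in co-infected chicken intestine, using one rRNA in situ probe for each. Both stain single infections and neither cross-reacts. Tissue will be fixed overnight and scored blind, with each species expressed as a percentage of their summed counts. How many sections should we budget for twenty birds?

Hybridization, like amplification or cloning, stands between the mixture and the tally. If one probe misses parasites, the other species gains, and replicate sections repeat the error. In avian Plasmodium, probes passing these controls can still fall short in some mixed infections. For Eimeria this is only a suspicion, but one pilot cannot exclude an intermittent loss. Budget eighty sections, plus repeats.

1. Cut four consecutive sections per bird, for the first species probe, a genus probe, the second species probe, and haematoxylin and eosin.
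2. Count species densities A and B and genus density G in matching regions.
3. Repeat some genus sections to measure sampling variation.
4. Use A/(A + B) only where the sum matches G within that variation.
5. Where it falls short, report A/G, B/G and an unassigned fraction of 1 − (A + B)/G.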